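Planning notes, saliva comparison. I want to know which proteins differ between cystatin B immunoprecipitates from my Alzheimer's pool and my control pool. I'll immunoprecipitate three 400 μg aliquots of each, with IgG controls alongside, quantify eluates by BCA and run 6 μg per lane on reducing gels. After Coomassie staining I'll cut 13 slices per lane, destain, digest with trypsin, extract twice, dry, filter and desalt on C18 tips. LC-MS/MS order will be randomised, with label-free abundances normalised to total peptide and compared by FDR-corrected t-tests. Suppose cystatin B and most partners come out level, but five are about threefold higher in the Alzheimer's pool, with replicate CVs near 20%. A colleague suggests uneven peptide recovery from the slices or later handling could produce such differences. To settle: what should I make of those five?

Peptide recovery does vary with sequence and gel slice, but each protein is compared with itself after the same treatment, so consistent losses cancel. Random losses are already included in the 20% CVs, which imply roughly 16% uncertainty in a ratio of triplicate means, far short of threefold. A handling artefact would have to strike the same slices in all three lanes of one pool, and should then shift other proteins in those slices too. That is easily checked and unlikely. Normalisation is also an improbable cause, because it would move cystatin B and the other partners together.

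What does differ between the pools is their donors. Three aliquots measure technical precision, and one person with inflamed gums or unusually high levels of a protein could raise a whole pool.

Provided they pass the FDR threshold and clearly exceed their IgG controls, the five should be accepted as real differences between these two pools' immunoprecipitates. Uneven recovery is a poor explanation. They are candidates for an Alzheimer's association, best followed by targeted measurement in individual donors, including input saliva to distinguish greater abundance from greater association with cystatin B.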